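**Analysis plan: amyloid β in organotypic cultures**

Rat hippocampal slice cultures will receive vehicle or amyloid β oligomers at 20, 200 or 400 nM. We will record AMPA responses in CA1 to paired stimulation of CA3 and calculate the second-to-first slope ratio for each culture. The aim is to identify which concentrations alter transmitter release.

Labeling a concentration inactive because its ratio is unchanged could miss a real effect. Our primary outcome will therefore be evoked pHluorin fluorescence relative to vehicle, which is independent of AMPA receptors. Tests will be two-sided, since low doses can boost release and higher doses can reduce it.

Concealment of increases by resting receptor desensitization remains unreplicated, and findings conflict on whether desensitization normally lowers the ratio. A secondary analysis will check our cultures using cyclothiazide in treated and vehicle groups, estimating its own effect from time-matched cultures without it.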